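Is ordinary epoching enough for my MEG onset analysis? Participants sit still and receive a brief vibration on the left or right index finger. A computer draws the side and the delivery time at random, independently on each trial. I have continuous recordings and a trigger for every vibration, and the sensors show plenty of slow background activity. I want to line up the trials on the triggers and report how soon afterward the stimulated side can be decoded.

Lining up trials can mislead when the participant decides when the event happens and you look backward for a forecast. The brain's state then helps determine which stretches get selected, and slow activity can produce a long rise in accuracy without predicting anything.

In your experiment, a computer picks both time and side, and you are asking about what follows. Background activity has no say in either selection or labels, so your plan is appropriate.

1. Measure the delay between the trigger and the actual vibration, and correct the timestamps.

2. Use causal filters, and note their delay. A filter that runs in both directions can smear a response backward and make its onset look too early.

3. Cut epochs from, say, 200 milliseconds before the vibration to 500 milliseconds after it. Subtract the prestimulus baseline and reject artifacts using rules that ignore the side.

4. At each time point, train a regularized linear classifier on the sensor pattern. Test on held-out blocks, fitting any scaling on training data alone. Use balanced accuracy if the sides have unequal counts.

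5. Permute the side labels within blocks and repeat the whole analysis, perhaps 1,000 times. Save the highest accuracy across time from each run, and use the 95th percentile of those maxima as your threshold. Permutation suits this design because the sides were randomly assigned.

6. Inspect the prestimulus period, which should sit near chance. Reliable decoding there would send me looking for leakage or timing errors.

7. Report each participant's first poststimulus threshold crossing, along with the spread across participants and your window width.

Describe the result as the time by which side information became detectable. Noisier recordings or fewer trials tend to push that time later, so it need not equal the first arrival of the signal in cortex.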